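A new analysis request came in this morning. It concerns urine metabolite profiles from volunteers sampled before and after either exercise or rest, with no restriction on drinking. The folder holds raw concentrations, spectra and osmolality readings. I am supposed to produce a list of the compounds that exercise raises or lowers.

Drinking may differ between arms, and a fixed signal divided by a halved osmolality looks doubled. Before normalizing, then, I need two assurances per compound. Is it still quantifiable at the greatest dilution? I'll inspect those peaks and count below-limit values by arm and time, without filling gaps with constants. Does it track osmolality? I'll look for a log-log slope around one, within groups as well as overall. Compounds passing both get divided. Unreliable ones are excluded, and measurable but flat ones are examined separately as they stand.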